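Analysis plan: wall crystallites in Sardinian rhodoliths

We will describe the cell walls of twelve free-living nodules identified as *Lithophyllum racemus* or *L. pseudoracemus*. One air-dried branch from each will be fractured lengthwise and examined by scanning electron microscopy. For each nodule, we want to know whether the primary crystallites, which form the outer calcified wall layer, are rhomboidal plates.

Conventional scoring uses only the epithallus and underlying meristem, which risks recording plates as absent from a nodule that has them. In these Mediterranean species, one specimen shows regular rhomboids in its basal tissue, the hypothallus, but irregular shapes in the perithallus and often the epithallus.

Because results differ between labs, we will first check this pattern in a few identified nodules. Walls between adjacent filaments will be imaged in all three tissues, on one fracture at one magnification. We will score the images with tissue labels hidden and compare how often each tissue shows clear rhomboids.

In the main analysis, clear rhomboids in epithallial or meristem walls will count as present. Where shapes are unclear, we will try the hypothallus, although this is not a validated way to improve classification. We will seek secondary hypothallus, the prostrate cells covering old reproductive chambers, and view the outer crystallites face-on, looking for plates about 0.3–0.4 µm across. Every score will name its tissue, and nodules will be compared within the same tissue.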